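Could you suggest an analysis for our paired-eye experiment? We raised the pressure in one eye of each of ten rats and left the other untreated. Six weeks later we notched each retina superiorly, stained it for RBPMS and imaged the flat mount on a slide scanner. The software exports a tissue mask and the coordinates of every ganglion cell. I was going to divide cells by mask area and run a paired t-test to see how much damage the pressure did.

Run your paired test on densities from one anatomical region that survives in all twenty retinas. Pairing controls for the animal, but each eye was dissected separately. Dissection removes a variable amount of the sparsely populated rim, so a more heavily trimmed retina looks denser even when every cell is detected. If treated eyes tear more readily, this can conceal damage. Totals won't rescue you, because trimming lowers them.

1. Express every tissue pixel and cell as a distance from the optic disc and an angle from the notch.
2. Close the relief cuts digitally. Sort pixels into thin rings, order each ring by angle, drop the gaps within cuts, and lay it out as a centered row, carrying the cells along. Leave holes and folds as missing data.
3. Align all masks at the disc and take their intersection.
4. Divide each eye's count inside that intersection by its area, then test the ten treated-minus-untreated differences.

Report mount areas and whole-mount densities alongside. Your conclusion will cover only the shared region, so peripheral damage remains unmeasured.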